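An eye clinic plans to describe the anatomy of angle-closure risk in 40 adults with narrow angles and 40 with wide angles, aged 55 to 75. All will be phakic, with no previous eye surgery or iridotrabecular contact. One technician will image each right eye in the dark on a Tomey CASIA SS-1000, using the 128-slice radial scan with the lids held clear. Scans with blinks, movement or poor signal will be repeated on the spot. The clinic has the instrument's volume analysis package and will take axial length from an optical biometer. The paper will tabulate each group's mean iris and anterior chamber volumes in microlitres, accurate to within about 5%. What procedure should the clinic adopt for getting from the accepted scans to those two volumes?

The obvious procedure is to run the volume package on all 128 slices and export the results. Several possible objections fall away. Lid shadows, movement and poor signal are handled at acquisition, darkness standardizes the pupil, and neither surgery nor iridotrabecular contact obscures the anatomy. Axial length is a useful descriptor, but the magnification correction used in retinal imaging does not apply to anterior segment scans, which the instrument already corrects for corneal refraction.

What remains is that an accepted scan is not necessarily a correctly segmented one. Both volumes depend on the software finding the posterior cornea, the lens surface, both iris surfaces and the peripheral limits. The posterior iris and its root can be indistinct even in good images, and a narrow recess can be bridged by the tracing. Because the iris is thin, small errors matter. For a typical thickness of 0.4 mm, a consistent displacement of 0.02 mm uses the whole 5% allowance. Such a bias would survive averaging over slices and eyes, look perfectly repeatable, and possibly differ between groups. Its size here is unknown, and only comparison with corrected tracings would reveal it.

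Correcting every slice would mean 10,240 images, however, and that is probably unnecessary. These structures vary fairly smoothly around the circumference, so a modest number of evenly spaced meridians should estimate group means well. Effort is better spent on accurate boundaries than on dense sampling.

The clinic should therefore have a grader, unaware of group labels, place the scleral spurs and correct the automatic boundaries on 16 evenly spaced slices per eye, then calculate both volumes from those slices alone. In about three eyes per group, it should first compare this result with all 128 slices corrected, increasing the sampling if differences exceed about 2%. Confidence is high that 16 slices will suffice, whereas unreviewed output cannot be assumed to meet the target.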